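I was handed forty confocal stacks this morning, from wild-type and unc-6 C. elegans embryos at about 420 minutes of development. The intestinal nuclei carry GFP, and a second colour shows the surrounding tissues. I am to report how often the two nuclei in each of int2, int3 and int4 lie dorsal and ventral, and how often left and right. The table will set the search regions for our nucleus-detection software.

My first thought is that these are the rings that rotate, and that unc-6 is a genotype in which nuclei give a poor account of rotation. Two nuclei can settle above and below the lumen while their cells stay left and right. If I were being asked whether the rings had turned, I would need membrane labelling, and I would compare both cell boundaries with the dorsal and ventral midlines.

But this table tells software where to look for nuclei. Their position is the very quantity wanted, and nothing about the cells is being inferred from it. A dorsal nucleus needs a dorsal search region whichever side its cell occupies, so the GFP stacks are the right data.

I will orient each embryo using the surrounding tissues, reslice across each ring, and mark the centre of both nuclei. Then I will classify each pair and tabulate the arrangements by ring and genotype, including the spread of coordinates so that the search regions are wide enough. I can start this afternoon.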